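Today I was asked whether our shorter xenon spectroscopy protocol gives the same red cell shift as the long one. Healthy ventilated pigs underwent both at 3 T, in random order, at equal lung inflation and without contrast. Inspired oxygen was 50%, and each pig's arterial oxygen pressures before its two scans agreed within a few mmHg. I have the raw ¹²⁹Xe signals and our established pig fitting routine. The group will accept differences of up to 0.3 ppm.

A rushed answer could mistake a high correlation for agreement, even though one protocol might read consistently higher. I need paired differences, provided nothing else changed between scans.

Oxygen is the candidate I should consider. The pig red cell shift drops as oxygenation increases, contrary to human blood, and limited evidence suggests a further fall of about 2 ppm from 40% to 100% oxygen even with hemoglobin saturated. The membrane peak does not follow it. When arterial oxygen pressure differs between scans, that calls for a pig calibration against pressure. Here, though, the pressures match within each pair. At roughly 0.01 ppm per mmHg, a few mmHg amounts to hundredths of a ppm, far below our tolerance. The ordinary comparison is right, and no oxygen adjustment is needed.

I will start by running both sets through our usual time-domain routine, with Lorentzian lines for gas and red cells and a Voigt line for the membrane. I will inspect the residuals and make sure that no estimate has stopped at a bound.

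Next I will reference the dissolved peaks to the gas peak and list their separation alongside them, as we always do.

Then I will subtract the long-protocol red cell shift from the short-protocol value for each pig. Plotting those differences against the pair means will expose outliers or a trend.

After that I will calculate the mean difference, which is the bias, and the limits of agreement, which are the bias plus or minus 1.96 standard deviations of the differences. I will attach confidence intervals to both.

If the limits and their intervals lie within ±0.3 ppm, I will recommend the shorter protocol under these conditions. If the limits lie clearly outside, we keep the long one. If the intervals straddle the tolerance, I will ask for more paired scans.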